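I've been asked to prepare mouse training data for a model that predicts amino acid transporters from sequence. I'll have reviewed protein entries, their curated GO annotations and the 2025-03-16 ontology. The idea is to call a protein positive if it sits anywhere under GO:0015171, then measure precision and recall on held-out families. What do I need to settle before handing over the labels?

This release has a bad is_a link that files glutamate-gated ion channels as amino acid transporters, and evidence filters can't see it. The known casualty is one Arabidopsis protein, AtGLR3.3, at little cost to accuracy. Its reach in mouse isn't established, so I should check for it.

I'll build the class twice from identical direct annotations, once with all descendant terms and once without GO:0004970 and everything under it. Known amino acid carriers must survive. If channels vanish, that branch was admitting them and I prune it. If some persist, I still prune, then examine the other term admitting them, both its links and their annotations. If neither list has any, these data don't need the cut.

Is pruning certain to work? For proteins entering only through that branch, yes, by construction. It doesn't guarantee a clean class or better scores. So I'll also read the contributing definitions, tabulate families and domains, and inspect oddities. I'll hand over the reviewed list, keeping every protein with independent, valid transport support.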